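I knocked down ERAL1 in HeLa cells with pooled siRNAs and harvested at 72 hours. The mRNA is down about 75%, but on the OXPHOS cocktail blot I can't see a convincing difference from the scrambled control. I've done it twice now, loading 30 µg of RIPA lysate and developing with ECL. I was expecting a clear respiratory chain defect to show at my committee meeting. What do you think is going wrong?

My best bet is that 72 hours is too early. ERAL1 helps assemble the small mitoribosomal subunit, so the protein has to disappear, then the existing ribosomes, and only then do the long-lived respiratory complexes dilute out. I'd consider these causes, in order:

1. The knockdown is too short. Re-transfect on day 3 and harvest on days 6 and 8, splitting so the cells keep dividing. ERAL1 loss can slow growth and cause apoptosis, so seed spare wells.

2. Too much ERAL1 protein remains. A quarter of the mRNA may be enough to sustain assembly. Blot for ERAL1, and if depletion is below roughly 80%, test the siRNAs individually at 10 to 20 nM and use the best two.

3. The blot is hiding a modest drop. With ECL, 30 µg can easily saturate the strong bands. Load 5, 10 and 20 µg, heat only to 37 °C, and use a digital imager. Quantify both NDUFB8 and COX II, the only mtDNA-encoded target in the human cocktail, against SDHB.

The quickest way to separate these is to run your leftover lysates as a dilution series, probing for ERAL1 and the cocktail, and to measure 12S and 16S rRNA in your existing RNA using random-primed cDNA. ERAL1 protects 12S, so a selective fall means the knockdown is working and you probably just need longer. Plenty of ERAL1 with normal 12S points to insufficient depletion.

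Next time, include cells given 50 µg/ml chloramphenicol throughout as a positive control, and supplement all cultures with 50 µg/ml uridine and 1 mM pyruvate so affected cells aren't outgrown. If the blot stays flat, measure mitochondrial translation directly by radiolabelled methionine incorporation with emetine, or move to inducible CRISPRi. Before calling complex IV spared, also measure its activity and blot for COX4 on a separate membrane, as it runs near NDUFB8. Both can fall while COX II looks normal in fibroblasts with a large mitoribosomal subunit defect, though that may not hold for ERAL1 in HeLa cells.

For the committee, ERAL1 protein loss with a lower 12S/16S ratio would make a convincing slide, and you could test both this week.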